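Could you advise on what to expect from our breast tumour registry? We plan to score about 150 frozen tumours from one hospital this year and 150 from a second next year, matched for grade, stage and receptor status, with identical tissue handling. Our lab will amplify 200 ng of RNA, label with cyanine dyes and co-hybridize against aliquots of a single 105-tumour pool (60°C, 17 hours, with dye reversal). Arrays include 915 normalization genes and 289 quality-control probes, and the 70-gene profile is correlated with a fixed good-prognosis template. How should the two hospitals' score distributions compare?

Since hospital and year coincide, we should ask whether laboratory drift could look like a hospital difference. Let's put rough sizes on it. If tumour scores have a standard deviation of about 0.35, two groups of 150 give a standard error of about 0.04 for the difference in means, somewhat less with matching. Drift would need to approach 0.08 to stand out.

Could it? Enzyme yield, dye activity and array lots will vary, but each tumour is measured against the same pool on the same spot. Dye reversal cancels most channel bias, including consistent Cy5 loss, while 915 normalization genes remove broad intensity effects. Correlation also ignores uniform compression of the ratios. We would need a gene-specific change aligned with the prognostic template, and the residual is more plausibly a few hundredths. The quality-control probes should expose gross failures.

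Next we check whether the reference runs out or changes. Three hundred tumours need 600 hybridizations, so at very roughly 0.2–1 µg each we need 0.1–0.6 mg of amplified reference. That is feasible from a 105-tumour pool, and single-use aliquots at −80°C should keep well over two years.

We should therefore expect closely overlapping distributions, with similar centres and spreads. Mean scores will probably agree within about 0.08, and good-prognosis proportions within roughly ten percentage points, mostly through patient sampling. Rerunning a few first-year RNAs next year would document that stability, but the plan is sound as it stands.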